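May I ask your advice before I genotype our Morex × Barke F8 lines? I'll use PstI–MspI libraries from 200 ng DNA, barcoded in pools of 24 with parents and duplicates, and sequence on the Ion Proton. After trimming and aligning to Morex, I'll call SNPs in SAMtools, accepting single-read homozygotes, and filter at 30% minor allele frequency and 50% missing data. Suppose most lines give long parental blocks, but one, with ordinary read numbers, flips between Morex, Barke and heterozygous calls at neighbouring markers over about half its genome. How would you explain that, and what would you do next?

A wrong map could emerge here despite clean parents and concordant duplicates, because those controls cannot see what went into one line's DNA tube.

Semiconductor sequencing errors are one candidate, especially with single-read calls. However, they are mainly homopolymer indels and would affect all lines. They would not repeatedly produce the other parental allele across half of just one genome.

Low depth matters in another way. Where both alleles are present, one read always gives a homozygous call, and two reads do so half the time. The flipping therefore marks regions containing both alleles, not dense recombination. Residual heterozygosity at F8 averages about 0.8%, far too little, but two independent lines from this cross differ over about half their genomes. Mixing them gives clean blocks where they agree and flipping where they differ. Read numbers remain ordinary because the input is still 200 ng. A recent outcross could look the same, although it is less likely in selfing barley than a sampling or pipetting slip.

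The likeliest explanation is therefore a mixed sample of two lines. Exclude it from the map, where it would create false crossovers, and compare it with the other lines, especially plate neighbours, for one that matches all its clean blocks. If those blocks all come from one parent, suspect that parent as the contaminant. Then extract fresh DNA from individual plants and genotype again with a different barcode. Clean blocks would confirm a mixture, while persistent heterozygosity in a single plant would indicate an outcross or a wrong-generation seed.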